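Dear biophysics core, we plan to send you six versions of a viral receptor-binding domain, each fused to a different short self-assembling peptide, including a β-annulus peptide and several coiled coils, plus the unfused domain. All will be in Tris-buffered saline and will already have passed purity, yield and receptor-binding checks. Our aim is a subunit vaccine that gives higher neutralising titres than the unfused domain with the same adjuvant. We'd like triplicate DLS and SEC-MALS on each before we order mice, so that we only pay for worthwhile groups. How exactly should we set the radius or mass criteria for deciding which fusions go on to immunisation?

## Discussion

What would a size cutoff assume? It assumes these peptides improve titres only by building particles that survive measurement. Multivalent display does help B cells. But I need to know whether an apparent monomer could still win.

Are folding or buffer likely to confuse things? Your binding checks make gross misfolding unlikely, and Tris-buffered saline suits both instruments. What about the measurements themselves? SEC dilutes the sample, so weak assemblies can fall apart, and the column can trap large ones. DLS has the opposite bias, since a trace of aggregate can dominate the signal.

Will the mouse see the species we measure? Perhaps not. An adjuvant can concentrate protein on a mineral surface or at an oil interface. A fusion that is monomeric in our tube could cluster there.

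Can the peptide help without assembling at all? I think it can. It is a foreign sequence, long enough to contain a helper T cell epitope. A small receptor-binding domain may offer limited help in an inbred mouse strain, so one added epitope could matter. The peptide's charge can also change adjuvant binding and tissue retention. Light scattering in buffer reports none of this. So a β-annulus or coiled coil fusion could look much like the unfused domain and still raise better neutralising titres.

Could I at least rank them by size? Not safely. A large assembly might bury the neutralising surface, while a small oligomer exposes it.

I would set no radius or mass threshold. I can't predict the winner, but I am fairly sure a cutoff carries a real risk of discarding it. Immunise with all six fusions and the unfused control in a small pilot with the intended adjuvant, then let neutralising titres decide which get full groups. Send us the samples anyway, and use the sizes to interpret those results.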